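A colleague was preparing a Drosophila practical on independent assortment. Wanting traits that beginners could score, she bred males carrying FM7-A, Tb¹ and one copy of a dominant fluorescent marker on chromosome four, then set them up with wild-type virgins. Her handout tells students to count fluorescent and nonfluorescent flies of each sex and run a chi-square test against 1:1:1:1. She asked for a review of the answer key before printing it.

The detail that matters is FM7-A, which is a translocation between the very chromosomes being tested. Its X tip and rDNA ride on an unmarked fourth, and these fathers are alive because that is their nonfluorescent fourth. Fluorescent daughters normally miss it, have just one X tip, and may survive poorly. It might also segregate away from the Y, although this is unmeasured. The key therefore cannot promise 1:1:1:1. She should remake the fathers from an FM7c stock and the original fluorescent line, using no descendants of her FM7-A crosses.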